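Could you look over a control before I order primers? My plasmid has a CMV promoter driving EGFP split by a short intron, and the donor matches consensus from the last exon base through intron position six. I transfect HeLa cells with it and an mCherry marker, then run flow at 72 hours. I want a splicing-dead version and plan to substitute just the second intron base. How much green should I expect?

Expect plenty of green cells, possibly nearly as many as with the parent. Your consensus flanks probably keep U1 binding despite one mismatch, and with many plasmid copies, even inefficient splicing clears the gate. Changing only the first base has the same weakness.

Order primers that change both donor bases. One donor change plus a disrupted flank should also work. Transfect the double mutant, single mutant and parent in parallel, gate on mCherry, and accept the control only if it matches marker-only cells. The evidence comes from one intron, so confirm it in yours.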